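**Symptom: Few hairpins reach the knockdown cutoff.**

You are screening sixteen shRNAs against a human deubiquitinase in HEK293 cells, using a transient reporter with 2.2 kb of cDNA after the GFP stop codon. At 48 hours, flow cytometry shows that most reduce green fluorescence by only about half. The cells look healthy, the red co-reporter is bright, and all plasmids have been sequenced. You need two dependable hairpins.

**Usual first response:** Most people add more hairpin plasmid or order new designs. Both leave a likely cause in place. A 2.2 kb insert can make effective hairpins appear middling, particularly those that bind far downstream of GFP.

**Remedy:** Rebuild the reporter before rejecting anything.

1. Locate all sixteen sites and cover them with native segments of about 400–650 bp. Keep sites near the GFP end, leave a few dozen flanking bases, and let adjacent segments share a site where possible.
2. Insert each segment, sense orientation, immediately behind the GFP stop codon in its own copy of the backbone.
3. Repeat the assay with each hairpin on its segment, including empty-vector and non-targeting wells for every construct.
4. Prefer hairpins giving more than about 75% red-normalised knockdown with little change in red.

**Verification:** Evidence for this size range is narrow. Graph the new scores against distance from GFP, and move sites closer if distant ones still trail or overlapping segments disagree. Validate your chosen pair on the cell's own transcript.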